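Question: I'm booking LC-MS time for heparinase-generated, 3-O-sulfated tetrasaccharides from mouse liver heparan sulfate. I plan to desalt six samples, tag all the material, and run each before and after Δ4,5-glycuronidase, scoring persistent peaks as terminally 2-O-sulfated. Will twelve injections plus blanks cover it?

Best answer: Your schedule rests on reading a structure from a missing response. Responses usually have several requirements, so real positives can stay silent. Drug screens against the parasite Theileria, for example, miss compounds that reduce parasites without also stopping host cell growth. Your silent positives would be free 2-OH ends that escape cleavage, inflating apparent sulfation.

That happens often with 3-O-sulfated heparin tetrasaccharides, so persistence doesn't establish 2-O-sulfation, and I'd suspect yours too. Book six more injections for aliquots treated with Δ4,5 2-O-sulfatase alone, where sulfated ends should lose 79.96 Da and change retention. Also hold back untagged material for six diode-array runs, plus references of both types, to confirm that the maximum near 232 nm sits about 2 nm lower for each peak you call sulfated.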